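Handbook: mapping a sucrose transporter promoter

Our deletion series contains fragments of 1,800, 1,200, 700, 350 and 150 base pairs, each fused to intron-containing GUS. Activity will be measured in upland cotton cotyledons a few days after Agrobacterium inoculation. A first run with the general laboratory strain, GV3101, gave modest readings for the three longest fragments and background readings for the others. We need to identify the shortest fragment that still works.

1. Repeat the whole series and a promoterless control in LBA4404. Its signal is roughly ten times GV3101's and four times EHA105's, so apparently dead fragments may prove active.
2. Pilot the longest and weakest fragments first, because support for those ratios is slim.
3. Reserve Silwet L-77 for inadequate signal. Like LBA4404, it boosts wound-responsive transcription along with expression.
4. Where a key deletion removes W-boxes or other defense motifs, repeat that comparison in EHA105 with 0.01% Tween 20. This gentler compromise helps distinguish normal regulation from a response to infection.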